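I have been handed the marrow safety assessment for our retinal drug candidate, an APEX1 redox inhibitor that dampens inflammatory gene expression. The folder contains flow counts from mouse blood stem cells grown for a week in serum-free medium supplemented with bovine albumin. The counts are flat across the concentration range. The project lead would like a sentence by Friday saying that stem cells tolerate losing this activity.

I can't write that yet. With albumin present, cells differentiate and pour out inflammatory cytokines, potentially covering for the basal interferon signaling our compound might suppress. Extending the concentration range could simply give me another flat line.

I'll request matched cultures from each mouse in our current medium and in low-inflammation polyvinyl alcohol medium, each with compound or vehicle. I need absolute stem cell counts relative to each medium's own vehicle. A loss confined to polyvinyl alcohol would warrant transplantation follow-up, though it wouldn't establish harm to dormant or human stem cells.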